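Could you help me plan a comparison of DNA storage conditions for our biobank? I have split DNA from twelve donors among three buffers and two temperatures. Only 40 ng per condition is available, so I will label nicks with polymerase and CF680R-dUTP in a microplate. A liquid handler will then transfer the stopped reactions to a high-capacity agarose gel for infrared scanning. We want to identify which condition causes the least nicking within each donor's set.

Transferring straight from plate to gel is the obvious choice, since electrophoresis carries unused nucleotide well ahead of the DNA. Unfortunately, CF680R-dUTP also brings fluorescent impurities that end up at the genomic position. They inflate the readings and make ratios between storage conditions look closer to one, even with donor pairing.

1. Build a P30 gel-filtration spin-column step into the workflow between stopping and loading. This matters most, and it applies to every well.
2. Reserve wells for polymerase-free and DNA-free controls, keeping their dye concentration unchanged.
3. Before committing donor material, run those controls with and without the column. The evidence for this problem covers only two dyes on agarose, so check your own lot and gel format. Purified controls should show almost nothing; clean again if they glow.
4. Quantify DNA in the eluates, because uneven recovery could mimic a buffer effect.
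5. Include dye standards on each gel. Subtract the polymerase-free reading from each band, then divide by the product of the standard slope and the band's DNA mass.
6. Compare those values within donors, reporting relative nicking.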